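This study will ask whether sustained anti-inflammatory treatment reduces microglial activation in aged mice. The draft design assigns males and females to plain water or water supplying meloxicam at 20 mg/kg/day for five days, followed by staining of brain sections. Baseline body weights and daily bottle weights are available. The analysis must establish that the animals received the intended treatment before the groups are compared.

Daily intake will not count as proof of sustained exposure. Mice drink predominantly at night, and meloxicam's 2.3-hour half-life leaves 0.5^(12 ÷ 2.3), about 3%, after twelve hours without intake. Daytime levels below the estimated therapeutic range are expected, although tissue effects may persist. The drafted course also risks intestinal injury and serious illness, particularly in females. We will therefore change the drug or route with veterinary advice. Before comparing groups, we will assess gut histology and end-of-night and end-of-day plasma levels, sampled early and late in treatment, separately by sex.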